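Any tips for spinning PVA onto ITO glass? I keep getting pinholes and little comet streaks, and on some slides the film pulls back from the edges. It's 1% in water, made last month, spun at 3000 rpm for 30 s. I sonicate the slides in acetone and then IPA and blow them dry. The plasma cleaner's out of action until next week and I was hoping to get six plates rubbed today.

You can probably get them done today. The pulling back is poor wetting, since acetone and IPA leave ITO fairly hydrophobic, while comets come from dust or PVA gel specks. Either can cause pinholes.

Sonicate the slides for 15 minutes in 2% Hellmanex or similar alkaline detergent at 50 to 60 °C, rinse thoroughly in DI water, blow dry and coat promptly. Skip the final IPA. Water should drain as an unbroken sheet, so if it beads, rub with detergent and repeat. If you can borrow a UV ozone cleaner, 15 minutes replaces the plasma nicely.

Meanwhile, make fresh PVA, as month-old solution can aggregate or grow microbes. Sprinkle it into cold water, stir at 85 to 90 °C until clear, about an hour, and cool. Dispense through a 0.45 µm hydrophilic syringe filter, discarding the first drops. If time is short, reheat and filter the old batch, provided it's clear.

Cover the whole slide without bubbles, wait 30 seconds, then spin at 3000 rpm for 60 seconds. Try one first, and if it still retreats, add about 10% IPA to the cooled solution. Bake at 110 to 120 °C for 30 to 60 minutes and cool before rubbing. Clean a couple of spares, and remember that bad coats wash off in hot water before baking.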